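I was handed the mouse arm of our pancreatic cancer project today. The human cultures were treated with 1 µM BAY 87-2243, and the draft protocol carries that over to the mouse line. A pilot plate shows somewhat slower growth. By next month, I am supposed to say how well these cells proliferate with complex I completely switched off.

That slowdown could reflect partial inhibition. These cells might need around twenty times the human dose, though evidence for a species rule is thin, so I must measure it. I'll titrate to at least 20 µM and record FCCP-uncoupled oxygen consumption, subtracting the rotenone/antimycin background. My working dose will be the lowest that brings the treated-to-vehicle ratio near zero. If it looks alarmingly high, I'll let isogenic complex I knockouts decide: over 72 hours with pyruvate and uridine, a specific dose should leave their growth unchanged.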